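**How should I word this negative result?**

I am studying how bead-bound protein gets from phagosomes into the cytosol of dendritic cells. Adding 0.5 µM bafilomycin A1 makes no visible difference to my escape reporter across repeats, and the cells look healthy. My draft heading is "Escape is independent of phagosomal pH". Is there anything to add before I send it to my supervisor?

**Best answer:** Change it to "Escape does not appear to require strong acidification". That dose can leave enough acidity to trigger escape. Experience varies among labs, so follow pHrodo beads through your own chase and calculate the remaining response as (drug − start)/(vehicle − start).

Then repeat the escape assay with ammonium chloride alongside, continuously present at the lowest concentration that flattens the bead signal. Make sure it spares your reporter. Your original heading holds, within assay sensitivity, only if escape survives both treatments with neutralisation verified.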